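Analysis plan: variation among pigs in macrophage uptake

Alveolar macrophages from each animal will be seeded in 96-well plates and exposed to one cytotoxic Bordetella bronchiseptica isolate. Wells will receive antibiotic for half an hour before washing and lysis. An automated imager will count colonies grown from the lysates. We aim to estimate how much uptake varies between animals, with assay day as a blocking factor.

A colony looks the same whether its founder was inside a macrophage or attached to it. Internal recovery may be only one bacterium per ten thousand added, and the conventional 100 µg/mL gentamicin may spare enough attached organisms to obscure variation between animals.

We will therefore fix the dose before comparing animals. Complete inocula in cell-free assay medium will receive 0.25, 0.5, 1 or 2 mg/mL for 30 minutes at 37 °C. Each sample will be washed and plated in full. The lowest concentration giving consistently blank plates will be selected. We anticipate about 1 mg/mL, although that figure is not established across isolates.

Infections will proceed without centrifugation, which accelerates injury and exposes engulfed bacteria to the antibiotic. Lactate dehydrogenase release will be measured before lysis. If it exceeds that of the same animal's uninfected cells, we will reduce the inoculum or infection time.

The outcome will be 100 × recovered colony-forming units / input colony-forming units. Differences will be checked by inside/outside staining, because concentrated gentamicin might reach internal bacteria.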